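When software separates signal from noise at a fixed level, its mistakes fall on the weakest real signals. Metabolite analysis gives an example. Inferring a molecule's mass takes several related ions, but on TripleTOF data a default intensity filter often spares only the brightest. The molecule is detected, yet gets no mass, and recovering the other ions means reprocessing the original data.

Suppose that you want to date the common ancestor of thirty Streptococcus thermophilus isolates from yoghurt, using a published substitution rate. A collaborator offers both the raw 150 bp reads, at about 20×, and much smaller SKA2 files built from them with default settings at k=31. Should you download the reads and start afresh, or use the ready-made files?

The smaller files have already been through a fixed filter, and anything faint that it removed is gone from them.

| Part | Metabolites | Isolates |
|---|---|---|
| Rule | Minimum intensity | Five copies of a k-mer |
| Real cases rejected | Weak companion ions | Thinly covered SNP sites |
| What compounds the loss | Several ions are needed | Most isolates must retain the site |
| Consequence | Masses go unassigned | The ancestor looks too recent |

Take the reads. At about 20×, the default minimum count can leave you with fewer than half of the true SNPs. The remedies differ in one respect: the intensity filter can be disabled to begin with, whereas the count filter must stay to hold back sequencing errors. Run `ska cov` at k=31, including the shallowest isolates, and examine the fitted cutoff and the trough between errors and real k-mers. Give your chosen value to `ska build` as `--min-count`. It will probably be 3, and should leave only about one SNP in ten missing.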